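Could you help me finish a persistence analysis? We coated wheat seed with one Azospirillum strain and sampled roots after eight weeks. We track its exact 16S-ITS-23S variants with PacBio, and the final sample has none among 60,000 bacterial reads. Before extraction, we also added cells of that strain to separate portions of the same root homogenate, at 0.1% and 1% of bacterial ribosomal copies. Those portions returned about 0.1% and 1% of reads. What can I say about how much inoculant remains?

A zero in long-amplicon data limits abundance only as far as the organism's recovery is known. Where it is unmeasured, even a genus at around 10% can vanish from one profile while appearing in others, so read totals alone set no ceiling. Laboratories have had mixed experiences, and recovery needs checking locally.

Your additions did that. They took the actual inoculant through the entire procedure in the same root material, and it came back in proportion. I would proceed with the ordinary sampling limit.

1. Take recovery as observed share divided by added share, which is about one at both levels.
2. Divide three by the product of recovery and bacterial read count. Here, 3/60,000 gives 0.005%.
3. State that the inoculant was undetected, with a one-sided 95% ceiling of roughly 0.005% of bacterial ribosomal copies in that sample.
4. Present the spiked portions beside the result.

No further bench work is needed. Keep the claim to your strain, since native Azospirillum was not validated, and repeat the additions if you change strain, kit or software.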